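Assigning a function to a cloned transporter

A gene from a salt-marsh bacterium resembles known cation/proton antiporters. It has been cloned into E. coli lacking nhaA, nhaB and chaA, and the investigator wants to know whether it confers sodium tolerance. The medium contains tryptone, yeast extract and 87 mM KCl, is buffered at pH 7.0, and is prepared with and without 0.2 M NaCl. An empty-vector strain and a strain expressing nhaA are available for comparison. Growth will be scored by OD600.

Added potassium helps antiporter-deficient E. coli tolerate alkali, whatever plasmid it carries. This matters when alkaline growth is taken as evidence of K⁺/H⁺ antiport. With 87 mM KCl, even the empty-vector strain grows at pH 8.0, while moving to pH 8.5 can suppress true positives. That test is therefore run without added KCl, at pH 8.0, and read at 24 hours.

The present cultures, however, are held at pH 7.0, and the stress is sodium. There is no alkaline selection for potassium to weaken, so the customary medium is appropriate and the KCl should stay.

Preculture all three strains without NaCl, match their densities, and inoculate both media at 1%. Incubate at 37 °C for a full 24 hours, because rescued cells can lag for about half a day under sodium stress. All strains should grow without NaCl. With NaCl, the nhaA strain should grow and the empty-vector strain should fail. If these controls hold, growth of the candidate shows that the gene confers sodium tolerance.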